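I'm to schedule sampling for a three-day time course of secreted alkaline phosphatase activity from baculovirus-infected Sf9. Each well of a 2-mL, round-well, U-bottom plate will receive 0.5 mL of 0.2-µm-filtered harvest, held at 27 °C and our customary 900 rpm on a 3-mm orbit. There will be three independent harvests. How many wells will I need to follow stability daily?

An everyday mixing speed is being applied to infected material, which makes me ask what it must hold up. Bigger particles sink faster and can drop out under agitation that suits smaller ones. Swollen, infected Sf9 do so in this plate, which is why their cultures need about 1,200 rpm, even for amplification. Extra replicates wouldn't repair that.

But that requires cells in the wells, and the filter removes them. Dissolved enzyme won't sediment at either speed, so I can plan an ordinary stability series.

Three harvests, sampled in duplicate on days zero, one, two and three, come to 24 wells. I'll use each well once, average the duplicates, express activity relative to that harvest's starting value, and leave the shaker at 900 rpm.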